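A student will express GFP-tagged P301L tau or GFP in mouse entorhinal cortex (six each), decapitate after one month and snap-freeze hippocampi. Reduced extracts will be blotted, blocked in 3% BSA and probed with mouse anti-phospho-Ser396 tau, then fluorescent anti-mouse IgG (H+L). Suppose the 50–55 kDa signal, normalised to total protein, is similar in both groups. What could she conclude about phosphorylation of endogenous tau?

I need to work out what runs at 50–55 kDa here. Endogenous mouse tau does, while intact GFP-tau should run well above it, at roughly 80–100 kDa. But these mice are decapitated without perfusion, so their hippocampi retain blood and its IgG. Reduction releases heavy chains of about 50 kDa, which the anti-mouse H+L secondary will bind directly. BSA blocking won't prevent that.

Is there enough to matter? With blood at a few percent of tissue volume, I roughly estimate tens of nanograms of IgG per milligram of tissue, or several nanograms per lane. That is readily detectable and could rival the phospho-tau signal. Similar IgG in both groups would dilute a real difference, and total-protein normalisation would not correct it.

So I don't think she can conclude that endogenous tau phosphorylation is unchanged, because her band probably mixes phospho-tau and heavy chain in unknown proportions. She should run a secondary-only blot, looking for bands near 50 and 25 kDa, then repeat with a rabbit anti-phospho-Ser396 antibody or a light-chain-specific secondary, normalising to total endogenous tau. Her existing extracts will serve for this.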